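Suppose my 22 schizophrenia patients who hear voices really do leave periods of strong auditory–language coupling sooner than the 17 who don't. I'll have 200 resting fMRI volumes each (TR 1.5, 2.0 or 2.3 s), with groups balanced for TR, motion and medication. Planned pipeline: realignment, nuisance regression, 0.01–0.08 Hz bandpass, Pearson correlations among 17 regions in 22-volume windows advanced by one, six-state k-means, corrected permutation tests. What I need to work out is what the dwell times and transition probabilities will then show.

Let's put the timescales side by side. Our windows last 33, 44 or 51 s, within scans of 300 to 460 s. We get 179 windows each, but only about nine without overlap.

Could choosing 22 volumes produce the result? With 0.07 Hz of bandwidth, each window holds roughly five to seven independent samples, so individual correlations wobble by around 0.4. Windows are also shorter than our slowest retained cycle of 100 s. Some switches will therefore be noise, although clustering across 136 region pairs helps. Both groups get the same noise and smoothing, which should mainly shrink a real difference. To lose it altogether, we would need weakly separated states or episodes much shorter than a window in both groups, and nothing given suggests either. Repeating with somewhat shorter and longer windows would show the sensitivity.

What about the mixed TRs? A 60 s episode spans 40 steps at 1.5 s but 26 at 2.3 s. That adds appreciable scatter, but balanced groups keep it from favouring either side. We can express dwell times in seconds and permute within TR.

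So we expect the voice hearers to show shorter dwell times in the state with strong auditory–language coupling, a lower probability of staying there and a higher total probability of leaving. For illustration, 15 versus 20 steps corresponds to exit probabilities of about 0.067 versus 0.050. The premise doesn't tell us which state they enter next, and whether the difference survives correction depends on its size, given only a few visits per patient.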